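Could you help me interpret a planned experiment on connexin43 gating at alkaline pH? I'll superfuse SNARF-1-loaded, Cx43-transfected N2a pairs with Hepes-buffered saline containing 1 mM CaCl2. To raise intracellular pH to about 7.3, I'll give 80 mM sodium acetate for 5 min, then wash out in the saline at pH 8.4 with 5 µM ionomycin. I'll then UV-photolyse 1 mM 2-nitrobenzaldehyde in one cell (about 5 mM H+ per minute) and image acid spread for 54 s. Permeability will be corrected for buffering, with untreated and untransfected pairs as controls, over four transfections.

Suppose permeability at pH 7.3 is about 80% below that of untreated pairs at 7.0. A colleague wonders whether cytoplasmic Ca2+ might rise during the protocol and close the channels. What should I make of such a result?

I start with what the readout measures: acid crossing the junction on mobile buffers. That flux falls whenever channels close, whatever closes them. Alkalinity also changes buffering, but you correct for that, and a residual error is unlikely to produce a fivefold drop over 0.3 pH units.

Could Ca2+ rise enough? Acetate withdrawal and acid uncaging alone should shift it modestly, and the untreated pairs undergo uncaging too. But the washout contains 5 µM ionomycin, a Ca2+ ionophore that works especially well at alkaline pH, with 1 mM Ca2+ outside. Cx43 can close through calmodulin when Ca2+ stays in the high nanomolar to micromolar range, and I would expect roughly micromolar levels here. SNARF-1 would not reveal that rise.

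If alkaline gating did not exist at all, I could therefore still see an 80% loss. Untreated pairs receive no ionomycin, and untransfected pairs only establish background transfer, so neither control separates the explanations.

I would read the result as uncoupling that Ca2+ could largely or wholly explain, so your colleague is right to object. Drop the ionomycin, since acetate washout raises intracellular pH by itself, and confirm that you still reach 7.3. Repeat in Ca2+-free saline with EGTA and BAPTA-AM loading, treating the pH 7.0 controls identically and rechecking buffering. Measure Ca2+ in parallel pairs, using a visible-light indicator to avoid photolysing the cage. If permeability still falls while Ca2+ stays at rest, you have good evidence for alkaline gating.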